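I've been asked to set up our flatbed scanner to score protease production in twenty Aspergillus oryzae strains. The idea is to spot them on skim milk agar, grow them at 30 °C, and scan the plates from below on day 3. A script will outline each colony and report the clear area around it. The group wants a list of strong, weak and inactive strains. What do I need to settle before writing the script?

The timing of the scan comes first. At 30 °C this fungus grows over its own halo, so even a perfect outline could give a producer zero clear area.

I'll spot 1,000 conidia per strain on Czapek-Dox with 1% skim milk replacing sodium nitrate, since weak producers can show nothing when nitrate is present. A known producer goes in every batch. After 3 days at 30 °C, I'll mark the colony edges, refrigerate everything for 7 days at 4 °C, and then scan. The script must export both colony and clearing diameters.

Probably the cold stops the mycelium while secreted enzyme keeps working, but that explanation is untested. Enzyme might also be released during storage, so I won't label the output "day 3 activity."

This schedule is workable, though it isn't proven better than an earlier scan or a different hold. Scanning on days 2 and 3 too will show whether the week helps us. I'll report only broad differences, and assay culture supernatant before listing any strain as inactive.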